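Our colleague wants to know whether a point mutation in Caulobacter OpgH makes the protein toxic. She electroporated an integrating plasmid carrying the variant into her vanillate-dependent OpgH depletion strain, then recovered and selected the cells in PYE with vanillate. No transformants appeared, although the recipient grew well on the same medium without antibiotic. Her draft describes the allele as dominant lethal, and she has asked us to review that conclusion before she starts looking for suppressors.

The empty plates do not establish toxicity. Adding even a harmless construct to this background can fail in PYE, despite the recipient's normal growth there. Low osmolarity may be responsible, but the mechanism is unsettled. She should repeat the transformation using M2G with 0.5 mM vanillate for every culture and plate, allowing three to five days at 30°C. Empty vector and wild-type opgH should go alongside. Toxicity becomes a credible explanation only if those controls give colonies while the variant still does not, so the suppressor search should wait.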